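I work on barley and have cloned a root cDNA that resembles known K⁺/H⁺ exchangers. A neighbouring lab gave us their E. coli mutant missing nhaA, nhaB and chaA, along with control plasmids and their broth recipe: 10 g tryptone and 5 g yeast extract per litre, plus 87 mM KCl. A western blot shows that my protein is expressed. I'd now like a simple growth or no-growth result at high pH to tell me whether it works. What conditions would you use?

Drop the KCl from that recipe. Add 23.8 g HEPES free acid per litre, titrate to pH 8.0 with Tris base, and score turbidity after a full 24 hours at 37 °C.

Extra potassium protects even empty-vector cells at pH 8.0, blurring your answer. Going up to 8.5 stops them, but could also stop cells with a working barley exchanger. The broth's own potassium can support rescue. Few transporters have been tested this way, so check that your positive and negative controls separate, and revisit a negative barley result with KCl restored.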